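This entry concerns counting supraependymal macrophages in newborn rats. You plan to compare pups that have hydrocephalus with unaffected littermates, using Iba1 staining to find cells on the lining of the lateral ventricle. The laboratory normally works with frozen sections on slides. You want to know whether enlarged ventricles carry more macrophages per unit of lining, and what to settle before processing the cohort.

**Possible problem.** The sections may misrepresent cells on the lining. In E13.5 mouse pallium, slide-mounted cryosections give low surface macrophage counts and misleading positions, and staining bare floating tissue gives patchy coverage. Treat that as grounds to test your rat preparation.

**What to try.** Adapt the complete protocol that works in those embryos.

1. Fix overnight in 4% paraformaldehyde at 4°C before dissecting the brain. The original uses whole embryos, so confirm that fixative penetrates your larger specimens.
2. Cut 500 µm vibratome slices from hemispheres embedded in 1% agarose.
3. Keeping that agarose in place, gently re-embed each slice in more 1% agarose between coverslips separated by 1 mm pillars.
4. Remove the coverslips once set, stain in the gel, and take confocal stacks.

**How to check.** Neither newborn rats nor Iba1 counts have been validated this way. Examine labelling depth, and compare with live imaging if available. With a fluorescent reporter, also count identical fields before and after staining.

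**Decision.** Pilot embedded slices beside frozen sections in both groups, and adopt the slices if they retain surface cells better.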